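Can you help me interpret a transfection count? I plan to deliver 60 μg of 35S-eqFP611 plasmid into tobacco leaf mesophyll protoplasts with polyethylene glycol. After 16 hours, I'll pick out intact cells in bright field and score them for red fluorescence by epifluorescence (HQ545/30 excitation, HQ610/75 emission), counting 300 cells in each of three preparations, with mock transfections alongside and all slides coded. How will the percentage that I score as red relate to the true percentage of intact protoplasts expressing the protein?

eqFP611 absorbs maximally near 559 nm and emits near 611 nm, so your filters, which pass roughly 530–560 nm and 573–648 nm, suit it well. PEG tends to deliver many plasmid copies to each cell that takes up DNA, and the 35S promoter is strong in tobacco. The chromophore needs some hours to mature, but 16 hours is enough for most expressing cells to become clearly fluorescent.

The natural worry in mesophyll cells is that chlorophyll might make untransfected cells look red. However, it emits mainly at about 680 nm and beyond, outside your emission window, and green light excites it relatively poorly. Any faint residual glow sits in the chloroplasts, unlike the cytoplasmic and nuclear signal of untargeted eqFP611, and your coded mocks show where to set the threshold. Dead cells can fluoresce more broadly, but choosing intact ones in bright field excludes most of them and also stops you from favouring bright cells.

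Your scored percentage should therefore be a good estimate of the true percentage of intact protoplasts expressing the protein at 16 hours, perhaps slightly low because the very weakest expressers will be missed. The mocks should score at or near zero. With 300 cells, the sampling standard error is at most about three percentage points per preparation, so report the mean and spread of the three.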